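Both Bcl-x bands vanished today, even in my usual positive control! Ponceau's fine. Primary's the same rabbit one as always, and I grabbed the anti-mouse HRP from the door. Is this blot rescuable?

Yes, very likely. Anti-mouse HRP won't detect a rabbit primary, which explains the blank positive control. Your primary should still be bound, so there's no need to strip.

- Wash the membrane three times for 5 minutes in TBST.
- Add anti-rabbit HRP at your usual dilution, typically 1:5,000 in 5% milk/TBST, for an hour at room temperature. Keep azide out, since it inhibits HRP.
- Wash three times for 10 minutes, then image with fresh ECL.

If the bands are faint or the membrane has dried, rewet it (methanol first for PVDF), reblock, and repeat the primary overnight at 4°C before the anti-rabbit. If it's still blank, add a little diluted secondary to some ECL in the dark. No glow means one of those two needs replacing.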